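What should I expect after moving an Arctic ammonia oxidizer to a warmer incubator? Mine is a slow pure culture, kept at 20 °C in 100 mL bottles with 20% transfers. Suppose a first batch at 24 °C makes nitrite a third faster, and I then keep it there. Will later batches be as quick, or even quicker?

**Best answer:** You're extrapolating from the first couple of divisions after a change. Gains from warming arrive immediately, but losses can lag, probably because damage adds up over generations. Your first batch covers about 2.3 doublings of previously healthy cells, so it may overstate what 24 °C can deliver, and moving everything could cost you the culture.

Be prepared for slower batches. An organism like this can grow fastest initially at an unsustainable temperature and continue declining beyond the second passage, although evidence from one strain can't fix your threshold.

Keep the 20 °C line, and run triplicates beside it at 22, 24 and 26 °C for at least three passages, always at the same dilution and transfer nitrite level. Mapping the cold end as well would take about a year. Treat the fastest temperature with steady rates as your optimum, and only then move the stock.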